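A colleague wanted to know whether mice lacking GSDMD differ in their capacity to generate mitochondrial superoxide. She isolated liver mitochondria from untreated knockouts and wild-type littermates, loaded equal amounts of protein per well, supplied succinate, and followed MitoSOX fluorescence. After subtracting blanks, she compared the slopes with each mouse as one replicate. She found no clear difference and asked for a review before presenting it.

Her analysis is appropriate. Matching signals can mislead in cultures undergoing pyroptosis, where wild-type cells rupture and stop contributing while knockouts persist. Those assays need wells with and without 5 mM glycine, which suppresses rupture while sparing GSDMD pores, and confirmation of matched lactate dehydrogenase release. Her wells contain equal amounts of isolated mitochondria from untreated animals, so there are no cells to lose and no plasma membranes for glycine to protect. She should present the slope comparison with its uncertainty, limiting the conclusion to liver mitochondria supplied with succinate.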